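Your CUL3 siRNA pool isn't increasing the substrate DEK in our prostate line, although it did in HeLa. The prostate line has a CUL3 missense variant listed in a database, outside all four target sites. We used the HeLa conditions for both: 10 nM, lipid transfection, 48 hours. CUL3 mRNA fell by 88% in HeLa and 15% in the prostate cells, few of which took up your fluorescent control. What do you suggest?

The siRNA isn't getting into your prostate cells. Poor uptake of the fluorescent control and only 15% knockdown both point to delivery, and you wouldn't expect DEK to rise with that much CUL3 left. The HeLa result shows that the pool works, and a variant outside the target sites shouldn't affect silencing.

I would proceed in this order:

1. Optimize a reverse transfection in 24-well plates. Try 10, 25 and 50 nM siRNA against 0.5, 1 and 1.5 µL per well of an siRNA-specific lipid such as RNAiMAX. Form complexes in serum-free medium, omit antibiotics, and seed healthy cells to reach about 50% confluence the next day.

2. Check fluorescence at 24 hours and CUL3 mRNA at 48 hours, with a matched nontargeting control and HeLa alongside. Choose the gentlest condition giving about 80% knockdown with good viability. Trust the qPCR most, because fluorescent siRNA can remain trapped in endosomes.

3. If knockdown stays below about 70%, try one other lipid, then move to electroporation, starting around 100 to 300 nM. Inducible lentiviral shRNA is the fallback if the cells tolerate neither.

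4. Once delivery works, blot for CUL3 and DEK at 48, 72 and 96 hours, since protein loss lags behind mRNA, especially in slower-growing lines. Include NRF2, which should accumulate when CUL3 activity falls, provided KEAP1 is functional.

For a quick check that needs no transfection, treat with 1 µM MLN4924 for 6 and 24 hours. A rise in DEK would support cullin-dependent turnover in this line, although it wouldn't single out CUL3.

The variant only becomes worth pursuing if CUL3 protein is well depleted and DEK still doesn't move. At that point, confirm it in your own stock and check SPOP too, since this adaptor recruits DEK to CUL3 and is recurrently mutated in prostate cancer. A defect in either could leave DEK already stabilized, which you can test by expressing the wild-type protein and seeing whether DEK falls.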